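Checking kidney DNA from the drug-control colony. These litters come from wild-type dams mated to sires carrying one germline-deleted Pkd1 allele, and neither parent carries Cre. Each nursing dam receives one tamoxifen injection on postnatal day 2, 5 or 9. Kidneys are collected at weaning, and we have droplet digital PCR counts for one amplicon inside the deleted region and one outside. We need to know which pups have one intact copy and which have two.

These counts arise from inheritance: every cell contributes two outside copies and either one or two inside copies.

1. Check how the deletion was made. When tamoxifen in milk activates CreERT2, measured deletion can fall steeply with induction age, and excised circles can be counted as intact DNA. Each induction day then needs its own measurement and a junction assay. These pups have no Cre and inherited any deletion they carry, so neither concern applies.

2. Divide the inside concentration by the outside concentration to get R. This cancels differences in DNA loading.

3. Divide R by R0, the ratio in known wild-type DNA. This corrects any constant imbalance between the amplicons.

4. Call values near 1 wild type and values near 0.5 heterozygous. The gap is much wider than ordinary assay noise, so repeat any intermediate sample.

5. Apply the same cutoffs to every litter, because the injection day cannot change an inherited genotype.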